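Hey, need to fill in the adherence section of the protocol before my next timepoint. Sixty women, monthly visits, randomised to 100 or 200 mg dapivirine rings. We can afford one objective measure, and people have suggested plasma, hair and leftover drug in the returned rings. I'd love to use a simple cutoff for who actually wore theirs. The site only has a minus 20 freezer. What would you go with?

I'd go with plasma dapivirine at every monthly visit. Leftover drug is useful for 25 mg rings, which lose about 4 mg a month, but release in women rises much less than proportionally with loading. At 100 or 200 mg, just 3% variation in content and assay is 3 to 6 mg, comparable to a month's release, so a cutoff could label faithful wearers as nonusers.

The usual plasma threshold is 95 pg/mL, but it comes from the 25 mg ring and can be reached within about eight hours of insertion, possibly sooner with yours. It therefore shows recent use and will miss someone who reinserts the ring just before visiting.

For the protocol, you could write: "Adherence will be assessed by monthly plasma dapivirine, measured by validated LC-MS/MS. Concentrations above 95 pg/mL will be classified as consistent with recent use. As this threshold was derived for the 25 mg ring, concentrations will also be analysed continuously by arm, with sensitivity analyses at 200 and 300 pg/mL." Those higher cutoffs are exploratory, and higher levels in the 200 mg arm won't by themselves mean better adherence.

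Collect about 5 mL of EDTA blood at baseline and before ring removal at each visit, recording any recent time without the ring. Spin within two hours and freeze two aliquots, protected from light. Ask the lab for a quantification limit of about 20 pg/mL and confirmation of its validated storage time at minus 20, then ship on dry ice within that window. If feasible, make one or two visits short notice, with consent, to reduce reinsertion just for clinic.

Hair is the fallback if frozen storage or shipping proves unworkable, since it keeps at room temperature and reflects weeks of exposure, but it has no established cutoff for these rings. Bag and freeze the returned rings anyway, with unused controls from each lot, in case you can fund group comparisons later.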